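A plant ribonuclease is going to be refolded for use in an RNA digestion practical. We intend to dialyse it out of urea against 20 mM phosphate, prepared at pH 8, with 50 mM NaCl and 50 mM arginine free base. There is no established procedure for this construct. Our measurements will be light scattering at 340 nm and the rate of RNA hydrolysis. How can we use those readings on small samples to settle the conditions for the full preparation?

Both readings reflect a competition between folding and aggregation at the pH actually present in the bath. At pH 8, this phosphate has only about 2 mM of protons left to donate. Arginine's amino group, with a pKa of roughly 9, accepts them, so 50 mM free base gives an unprotonated to protonated ratio near 48:2. Hence pH ≈ 9 + log 24 ≈ 10.4.

One ingredient list thus yields two very different baths, depending on whether acid is added at the end. Adding it automatically can abolish arginine's suppression of aggregation. That knowledge comes from bench work with a single chitinase, so for your ribonuclease it is a reason to try both.

Measure the phosphate pH, dissolve the arginine, and measure again. Restore one portion to pH 8, leave another untouched, and dialyse identical samples against them. Read scattering before centrifuging. Because hydrolysis itself depends on pH, assay both supernatants at the same pH, and calculate

total activity = activity per mL × recovered volume in mL.

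Should both refolds fail, reduce the protein concentration or explore other additives. Otherwise, scale up the untouched buffer if its total activity is higher, and the pH 8 buffer if it is not.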